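Surely a good RNA-making enzyme will show its worth in the buffer that everyone uses. So a biochemist might think, but the usual recipe is slightly alkaline to suit the familiar T7 enzyme. Certain relatives peak sharply on the acidic side, and the screen reveals only a fraction of their output.

In cell fusion research, a receptor missing one end can be repaired by adding that end as a separate peptide. Timed like the intact receptor, the repair can look poor, probably because assembly is slower. Both measurements partly report how closely a newcomer's needs resemble those of the established standard.

Exercise

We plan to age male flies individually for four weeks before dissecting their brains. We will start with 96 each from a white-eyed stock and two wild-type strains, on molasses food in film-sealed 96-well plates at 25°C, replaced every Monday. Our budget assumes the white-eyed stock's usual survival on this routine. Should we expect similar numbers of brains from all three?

Solution

The forecast extends one stock's performance, under conditions known to suit it, to stocks of different origin. Candidates further from their own best conditions tend to fall short of such forecasts. The Monday change is the counterpart of the borrowed buffer or timetable, and the wild types are the newcomers. They may well supply too few brains, and their survivors may be an unusual subset. How large the shortfall will be depends on the strains.

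Unlike enzymes, which can each receive their own buffer, these flies need matching histories, so find one routine that all tolerate. The chief threat appears to be water condensing in the wells, rather than food drying out. Moving to larger wells does not rescue survival and may cost more old flies. Sensitive strains do survive better with replacement every 2–3 days. Keep the 96-well format, budget for about eleven transfers instead of three for every strain, and set starting numbers from a full four-week pilot.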